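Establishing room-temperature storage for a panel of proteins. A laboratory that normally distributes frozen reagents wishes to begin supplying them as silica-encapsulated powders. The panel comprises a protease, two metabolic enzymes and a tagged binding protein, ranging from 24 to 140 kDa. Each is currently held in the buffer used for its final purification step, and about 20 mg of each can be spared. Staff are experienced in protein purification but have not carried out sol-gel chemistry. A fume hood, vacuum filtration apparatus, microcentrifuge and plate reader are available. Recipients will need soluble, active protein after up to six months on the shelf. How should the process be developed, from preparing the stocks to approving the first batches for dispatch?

Develop one small-scale process, then qualify each protein separately. Practise on lysozyme first, and establish an activity or binding assay for each stock. Exchange into a defined buffer at about 1 mg/mL, retaining essential cofactors, because purification additives alter silica formation.

Calculate each whole protein's pI, including tags. Use 50 mM Tris, pH 7 to 7.5, for basic proteins. Acidic or near-neutral ones can give almost no filterable powder in Tris, probably because they attract anionic silica poorly. For these, 50 mM glycine at pH 7.4 may work much better, so trial both. Monitor the pH, since glycine barely buffers there.

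In the hood, stir equal volumes of TEOS and water with about 20 mM HCl until they form one clear phase. Add this at 1:50 to 1 mg portions of protein, stir for 20 to 60 minutes, filter, wash and air dry for 24 hours. Assay the filtrate to measure capture, even when precipitate is plentiful. If capture stays poor, try Tris with 20 mM calcium chloride, or a polyamine additive.

Test release early, using about 100 mM sodium fluoride at pH 3 to 4 for an hour, followed by desalting. This generates HF, so confirm that recipients can handle it. Expose free protein to the same treatment, and consider freeze-drying with trehalose for any that cannot tolerate it.

Reserve half of each stock for three independent batches. Store single-use aliquots sealed with desiccant, testing at zero, one, three and six months against frozen and unencapsulated controls. Include a week at 40 °C to represent shipping.

Approve batches against preset limits, such as 70% soluble recovery, 80% retained specific activity and an unchanged gel profile. Label by recoverable protein, include release instructions, and claim only the shelf life measured in real time.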